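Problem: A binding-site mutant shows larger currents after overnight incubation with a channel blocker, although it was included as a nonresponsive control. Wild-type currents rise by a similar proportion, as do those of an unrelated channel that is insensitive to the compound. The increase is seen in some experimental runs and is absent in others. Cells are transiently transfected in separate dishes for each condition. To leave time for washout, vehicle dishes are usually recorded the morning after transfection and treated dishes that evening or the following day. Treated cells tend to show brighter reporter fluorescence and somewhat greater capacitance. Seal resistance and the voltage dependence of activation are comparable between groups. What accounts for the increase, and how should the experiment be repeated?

The increase is most likely caused by the longer interval between transfection and recording. Treated cells have had roughly 8 to 24 extra hours to express channel, during a period when transient expression is still climbing. That explains the brighter reporter and the similar rise in the mutant and the unrelated channel, while continued growth explains the greater capacitance. The effect would disappear in runs where the groups happened to be recorded at similar times, and separate transfections add further variation. Comparable seals and activation argue against a recording or gating artifact. The mutant has therefore not been shown to fail as a control.

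The quickest check is to plot existing current densities against hours since transfection and see whether the positive runs had the largest timing gaps. Because treatment and time are largely confounded, statistical adjustment cannot settle the matter. Recording untreated cells on both original schedules tests it directly, and should reproduce the increase.

For the repeat, transfect one pool per construct and split it into vehicle and drug dishes. Add compound or matched solvent at about 24 hours, incubate for 16 to 20 hours, and give both groups the same washout, long enough to reverse block in an acute test. Stagger the dishes so that each is recorded at the same interval after washing, and alternate conditions within one session. Code the dishes, select cells within a preset fluorescence range, and report pA/pF with consistent series resistance compensation. About five independent transfections with six to ten cells per condition is a reasonable start, with transfection as the unit of replication.

If the increase vanishes, timing or dish variation explains it. If it remains only in wild type, that supports an effect requiring binding. If all three channels still rise, the compound probably affects expression or cell growth generally, which can be checked by flow cytometry of reporter-only cells and followed up in stable lines.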